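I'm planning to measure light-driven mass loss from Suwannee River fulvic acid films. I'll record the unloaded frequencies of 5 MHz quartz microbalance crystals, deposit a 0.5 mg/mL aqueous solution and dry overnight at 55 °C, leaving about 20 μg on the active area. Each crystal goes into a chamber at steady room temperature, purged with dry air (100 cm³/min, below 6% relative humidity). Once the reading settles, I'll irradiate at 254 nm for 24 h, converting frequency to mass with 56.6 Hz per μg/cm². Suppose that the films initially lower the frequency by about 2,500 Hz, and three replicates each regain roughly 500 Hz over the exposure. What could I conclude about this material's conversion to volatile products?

I'll start with what the conversion assumes. The Sauerbrey relation was developed for thin, rigid, adherent films such as evaporated metals. Here, 2,500 Hz means about 44 μg/cm², or roughly 0.3 μm of material on quartz a thousand times thicker. Dry fulvic acid is a glassy solid, so it should move with the crystal, and I can't see changes in stiffness supplying a fifth of the signal. Uneven drying could bias the absolute mass, but much of that cancels in a fractional loss.

Could drift or continued drying produce 500 Hz without photolysis? That would take about 20 Hz every hour for a day, which I would hardly call a settled reading. At steady temperature, I'd expect roughly a few to a few tens of hertz over the whole run. Water would have to make up a fifth of the film after overnight heating and equilibration below 6% humidity, whereas a few percent is more plausible. A dark film would quantify this small correction. Any lamp heating would appear as a quick, reversible step, easily distinguished from a lasting recovery.

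I would conclude that 254 nm irradiation in dry air converts a substantial part of this fulvic acid into volatile products, with a net loss of about 20% in 24 hours. That is 8.8 μg/cm², or roughly 4 μg of the nominal 20 μg. Any oxygen retained by the residue would make the gross loss somewhat larger. The measurement doesn't identify the products, separate direct photolysis from photo-oxidation, or give the rate in sunlight.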